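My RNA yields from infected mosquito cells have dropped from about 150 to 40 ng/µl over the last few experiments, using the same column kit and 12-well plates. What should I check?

I'd first check whether fewer cells are reaching the lysis step, then suspect the kit's buffers. To separate these, count an infected and a mock well at harvest, and extract two equal pellets of about a million healthy cells, one with your current reagents and one with a fresh kit and ethanol. Low counts implicate the cultures, while a difference between pellets implicates the reagents.

1. You may be harvesting fewer cells. Mosquito cells detach easily, especially when infected, so pellet any floaters and skip the PBS wash. If only infected wells are sparse, check whether the drop coincided with a new virus stock, and harvest earlier or lower the MOI. If mocks are sparse too, check the incubator temperature and serum lot, test for mycoplasma and thaw an earlier passage.

2. The binding or wash solutions may be off. Ethanol that has evaporated, or was never added to a new wash bottle, lets RNA wash away. Make fresh binding ethanol, replace doubtful buffers and redissolve any precipitate in the lysis buffer.

3. Lysis may be incomplete, particularly if lysates are stringy or columns drain slowly. Remove all the medium, use the full buffer volume (typically 350 µl) with fresh reducing agent if specified, and homogenise thoroughly.

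4. Elution may have changed. Going from 30 to 100 µl would explain nearly the whole drop, so compare total yields. Put 30 to 50 µl directly on the membrane, wait two minutes, spin and pass the eluate through again.

5. The readings may have shifted. Remeasure an old, good sample against a fresh blank, ideally by Qubit too. Adding a DNase step can also lower absorbance readings.

If both pellets yield poorly, try TRIzol on another to see whether the column procedure is responsible. Meanwhile, 40 ng/µl is plenty for most RT-qPCR, so your recent samples are probably usable if A260/280 is near 2.0 and reference gene Cq values are unchanged at equal input.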